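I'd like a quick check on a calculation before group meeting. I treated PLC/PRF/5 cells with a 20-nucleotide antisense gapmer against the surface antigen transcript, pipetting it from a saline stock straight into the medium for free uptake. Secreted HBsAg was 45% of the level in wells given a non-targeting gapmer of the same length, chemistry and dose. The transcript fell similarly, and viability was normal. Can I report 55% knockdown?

Yes, you can. A drop of this size needs extra scrutiny when short DNA is delivered with branched polyethylenimine, because that complex can lower secreted HBsAg without targeting anything. Your gapmer entered by free uptake, so no such complex was present and there is no carrier effect to investigate.

Use the ordinary calculation against your non-targeting gapmer: 1 − 0.45 = 0.55, or 55% knockdown. Give the dose, exposure time and variation across independent replicates, and show the RNA result beside the antigen result.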